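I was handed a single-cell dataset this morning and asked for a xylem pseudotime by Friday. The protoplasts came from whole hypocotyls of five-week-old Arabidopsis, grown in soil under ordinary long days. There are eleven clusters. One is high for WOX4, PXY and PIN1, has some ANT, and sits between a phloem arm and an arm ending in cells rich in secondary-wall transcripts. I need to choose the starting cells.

My instinct is to start at the WOX4 cluster. When would that be wrong? In debarked poplar, most initials leave with the bark, and ray parenchyma, which expresses the same three genes, can rank highest for them. An endpoint then passes for the origin, even by in situ, because rays run through young xylem. With that material I would match clusters to microdissected ray, vessel and fiber transcriptomes before drawing arrows.

But these are normally grown Arabidopsis hypocotyls, which have no rays. There is no ray population to mistake for cambium. The whole organ was digested, too, and the ANT signal and phloem arm fit with the cambium having been captured. Microdissection isn't needed.

I'll root the trajectory in the WOX4/PXY/PIN1 cluster and compute pseudotime along the xylem arm. Labs report mixed results on how well these markers locate an origin, so I'll make the usual check that meristem genes peak at the start and wall genes climb toward the end. The figure legend will describe the order as inferred.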